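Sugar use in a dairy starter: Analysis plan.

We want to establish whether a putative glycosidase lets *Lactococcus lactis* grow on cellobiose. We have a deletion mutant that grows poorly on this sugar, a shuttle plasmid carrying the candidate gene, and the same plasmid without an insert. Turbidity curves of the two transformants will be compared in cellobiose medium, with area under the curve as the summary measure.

A larger area shows rescue only if the insert-free plasmid leaves the host unharmed. In *E. coli* GR536, empty pBAD30 promotes prophage lysis that an unrelated insert reduces. Lactococci often carry prophages, but that single example does not show that our plasmid behaves similarly, so we will check directly.

The run will also include the mutant without plasmid and with a catalytically inactive gene. All four strains will be grown on cellobiose and on glucose. Before calculating areas, we will examine linear traces recorded at six-minute intervals for early stalls or drops, which later regrowth could mask. A drop on glucose too would point away from sugar starvation.

Cleared supernatants collected around any stall will be diluted in tenfold steps and spotted on a sensitive lactococcal indicator, with viable counts taken alongside. An absence of plaques is inconclusive if the indicator's sensitivity is unknown.

If the empty plasmid matches the other controls, it stays. If it alone impairs growth, the inactive construct will replace it after passing the same checks. Complementation requires an advantage over the accepted control that is specific to cellobiose.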